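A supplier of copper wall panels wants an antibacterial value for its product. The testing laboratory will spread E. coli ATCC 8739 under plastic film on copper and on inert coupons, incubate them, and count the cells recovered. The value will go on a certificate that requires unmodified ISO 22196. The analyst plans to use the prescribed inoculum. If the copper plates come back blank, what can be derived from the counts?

Each count is what remains of the applied cells after exposure. If the control yields C cells and copper yields S, the log reduction is R = log10(C/S), so S = C × 10^(−R). With a detection limit of L cells per coupon, blank plates are expected once R exceeds log10(C/L).

That ceiling is a problem when you need a measured R. Multiplying C by ten lifts it by one log and, provided R holds, gives ten times the survivors. For this strain in wet films on pure copper, R at 30 minutes shows no detectable decline from about 10^5 to 10^9 cfu/mL. An adaptable protocol can therefore use a denser, identically grown inoculum, with both densities checked together because laboratories get differing results.

This certificate, however, requires the unmodified standard, and raising the density would depart from it. Blank plates still give S < L, and hence R > log10(C/L). The analyst should run the prescribed inoculum and contact time, apply the standard's rule for plates without colonies, and report the resulting value as a lower bound.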